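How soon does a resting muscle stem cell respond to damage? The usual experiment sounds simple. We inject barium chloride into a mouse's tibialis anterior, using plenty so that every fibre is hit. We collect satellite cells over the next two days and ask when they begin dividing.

Taken at face value, our answer will be too late, and it will come from very few cells. The amount injected changes both survival and timing. Fifty microlitres of 1.2% solution destroys most satellite cells by 18 hours and delays the survivors' division. So inject 10 µL, and count cells per muscle against uninjured controls, expecting to lose about half even then. Ten is not an established optimum, so pilot it. The gap between volumes closes later, which is why a dose can serve regeneration work well and still distort those first two days.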